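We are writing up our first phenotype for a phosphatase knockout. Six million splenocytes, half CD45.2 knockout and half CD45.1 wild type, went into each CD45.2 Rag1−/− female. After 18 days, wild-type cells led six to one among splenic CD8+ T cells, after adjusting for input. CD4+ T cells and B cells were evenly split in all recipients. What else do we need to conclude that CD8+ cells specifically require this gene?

Even with two wild-type donors, this transfer can favor CD45.1 CD8+ cells two- to tenfold and leave CD4+ and B cells balanced. Your pattern therefore needs a matched baseline before it implicates the gene.

Rerun it alongside wild-type CD45.2 littermate cells, keeping competitors, hosts, sex, dose and timing identical. Score each mouse's CD8+ cells as log2[(CD45.2/CD45.1 recovered)/(CD45.2/CD45.1 injected)]. The knockout mean minus the littermate mean estimates the gene effect. The bias is thinly documented, and the littermate group will show its size in your colony. Until then, call the skew confounded with congenic background.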